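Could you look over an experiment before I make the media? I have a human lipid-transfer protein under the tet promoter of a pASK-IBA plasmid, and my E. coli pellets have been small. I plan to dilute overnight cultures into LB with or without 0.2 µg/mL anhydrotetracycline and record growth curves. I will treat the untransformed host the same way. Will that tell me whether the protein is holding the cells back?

As planned, you could blame the protein for inhibition it did not cause. Anhydrotetracycline given at inoculation can slow cells carrying the vector alone, while your untransformed host grows normally. Adding an empty vector would expose this, but an inhibited control can also mask real toxicity. The essential change is to induce later.

Start at least three independent cultures each of construct and empty vector at OD600 0.05, without inducer. Include the untransformed host without antibiotic. As each reaches 0.5, divide it, giving one half 0.2 µg/mL inducer and the other solvent. Read every half hour for four hours, diluting dense samples into the linear range.

At two hours, calculate D = log2(final OD / OD at induction), then ΔD = D(induced) − D(uninduced). Inhibition appears as a more negative ΔD for the construct than for the empty vector.

This timing has not been widely tested, so verify that your empty vector grows equally with and without inducer. If it does not, reduce the dose or induce later, and confirm that the protein is still made.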